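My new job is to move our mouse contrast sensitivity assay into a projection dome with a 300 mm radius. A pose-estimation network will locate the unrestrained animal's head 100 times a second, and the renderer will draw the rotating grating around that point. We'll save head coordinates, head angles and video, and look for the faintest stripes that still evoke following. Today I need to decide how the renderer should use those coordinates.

I shouldn't spend all that speed on chasing the head. On a four-monitor rig with young male C57BL/6J mice, rapid recentering makes animals look agitated, and a jerk can move the pattern and provoke another jerk. Whether a dome does this is unsettled, but mine has the same path from head to image.

Why would they react? Most likely a sudden shift is startling, perhaps like something looming. Alternatively, the trigger is the jump when a tracker mislocates the head, and fast, accurate following would be harmless. Low-pass filtering softens both, so my first move is the same, although better tracking might serve equally well.

I'll center the grating on a running mean of head position, with rotation and scoring angles bypassing it. Twenty frames is a usable start, but lasts only 0.2 seconds here. With live animals, I'll log head and center, look for shift-jerk-shift chains, and extend the window gradually. The lag is affordable: trailing by 9 mm changes spatial frequency by up to about 3%. I'll lock in the shortest window that ends the chains.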